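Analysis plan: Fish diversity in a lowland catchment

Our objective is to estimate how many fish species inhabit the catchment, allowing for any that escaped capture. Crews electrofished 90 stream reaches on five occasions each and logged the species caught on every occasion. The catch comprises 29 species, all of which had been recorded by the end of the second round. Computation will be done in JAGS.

We will fit a data-augmented occupancy model with a Beta(0.001, 1) inclusion prior. The proportion missed will be estimated as the community average of [1 − ψ(1 − (1 − p)^5)]^90, using pilot occupancy ψ and detection p. If it is negligible, we anticipate that richness R-hat may exceed 1.5, because nearly complete inventories can immobilize the inclusion indicators. Since extending runs may not help, we will disperse the initial indicators, examine richness chain by chain, and assess hyperparameter convergence separately. Any persistent sticking will be stated with the result.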